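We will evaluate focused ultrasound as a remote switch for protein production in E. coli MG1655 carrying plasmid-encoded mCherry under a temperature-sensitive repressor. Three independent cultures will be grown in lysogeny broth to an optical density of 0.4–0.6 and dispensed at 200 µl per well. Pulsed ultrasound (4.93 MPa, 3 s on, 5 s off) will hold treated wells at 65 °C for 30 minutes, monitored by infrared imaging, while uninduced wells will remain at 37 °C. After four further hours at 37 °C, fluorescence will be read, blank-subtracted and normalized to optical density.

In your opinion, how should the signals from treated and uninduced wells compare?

I'll start with what the switch needs. Warming has to release the repressor, and the cells then have to transcribe and translate mCherry, which matures during the recovery period. Repressors of this kind typically release at around 40 to 45 °C, which E. coli can tolerate for a short time.

But these wells are held at 65 °C for 30 minutes, which is a full pasteurization treatment. For induction to show, a substantial fraction of the cells would have to remain able to make protein. At that temperature, I expect log-phase MG1655 to die by many orders of magnitude within minutes, as ribosomes, enzymes and membranes fail. The pulsing offers no respite if the temperature is held, and the brief passage through the inducing range during warm-up is too short to yield much protein. Any rare survivors could not rebuild a useful population in four hours. Ultrasound might add mechanical damage, but the heat alone is enough.

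Could the normalization make it look as though induction worked? Dead cells still scatter light, so the treated optical density should stall or fall while the uninduced cultures keep growing. Dividing residual fluorescence by that smaller number could give a similar or even somewhat higher ratio, but it would reflect pre-existing mCherry and background.

So I expect no real induction. Treated wells should be near background, with raw fluorescence at or below the leaky level of the uninduced wells and a clearly lower optical density. I'd first check whether 65 °C is a slip for 45 °C, and then run at about 42 to 45 °C, confirming the liquid temperature with a probe because infrared reads only the surface. I'd also plate for viability and include a water-bath control at the same temperature. Under those conditions, treated wells should be clearly brighter than uninduced ones.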